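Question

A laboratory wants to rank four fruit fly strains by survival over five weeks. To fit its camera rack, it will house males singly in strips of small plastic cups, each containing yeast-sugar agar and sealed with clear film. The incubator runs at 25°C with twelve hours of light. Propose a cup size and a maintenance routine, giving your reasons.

Model answer

One routine must serve several different candidates. Their tolerances may differ, so the ranking may reflect how well each suits that routine. Platelet testing offers an example: calcium-containing saline gives a stronger response to an activating peptide than plain saline in rested, citrated blood, but apparently a weaker one in fresh blood, for unknown reasons.

Here the shared setting is time spent sealed in with moist food. A strain that copes badly would be wrongly ranked as naturally short-lived.

In film-sealed microplates, the chief long-term threat appears to be condensation rather than drying. Some strains tolerate weekly replacement, while others die early and do better with changes every 2–3 days. Larger wells bring no rescue and may harm older flies. Sealed cups could well behave similarly, but this needs checking.

Begin with cups close in size to the wells of a 96-well plate, holding about 170 µL of cooled, surface-dry food. Pilot every strain for five weeks, comparing weekly and 2–3 day replacement with conventional vials. Deaths that climb as cups age and fall after replacement would implicate the housing. Use the most sensitive strain's interval for all four.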